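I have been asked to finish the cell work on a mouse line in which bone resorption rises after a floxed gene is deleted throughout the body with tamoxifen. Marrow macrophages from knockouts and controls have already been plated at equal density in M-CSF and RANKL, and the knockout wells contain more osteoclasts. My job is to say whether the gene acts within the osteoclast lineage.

I should delete the gene after isolating the cells. The existing cultures came from mutant animals, whose stroma, cytokines or hormones may have primed or enriched the precursors. That history survives equal plating and could explain the entire increase. More mice would only repeat it.

I need macrophages from floxed CreERt2 mice and Cre-negative littermates that have never received tamoxifen. I will split each preparation between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours, confirm loss by genomic qPCR, then add RANKL, including a submaximal dose. For osteoclast counts and resorption, I will calculate treated minus vehicle in Cre-positive cells and subtract the same difference in Cre-negative cells.

If the increase returns, an intrinsic role is supported. If deletion is efficient and the confidence interval sits near zero, excluding the original effect, I will favour action in other cells, although I could miss roles in earlier progenitors. For now, I can report greater osteoclast-forming capacity in knockout marrow, but I cannot offer it as support for cell autonomy.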